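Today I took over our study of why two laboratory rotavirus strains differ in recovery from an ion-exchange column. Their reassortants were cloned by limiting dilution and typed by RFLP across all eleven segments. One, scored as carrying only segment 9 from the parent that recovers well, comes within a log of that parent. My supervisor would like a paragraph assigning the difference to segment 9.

"Within a log" is weak support. A stock containing just one-fifth well-recovered virus could manage that, and dilution cloning followed by RFLP can let such a minority through.

My priority is to sequence the very passage loaded on the column, all eleven segments, beside our parents. Overlapping parental peaks at several positions in any segment would reveal a mixture. I will note new substitutions too.

Defined blends of the parents will give me each segment's detection threshold. I will compare it with f = (observed − low)/(high − low), entering the parents' unlogged recoveries and the reassortant's lower confidence bound. Unless f is clearly above the threshold, a hidden population remains plausible.

The other essential job is picking fresh plaques, typing them and running each through the column. Split results would suggest mixed starting material. Since sister plaques share mutations, I also want a separate cross's isolate and the reverse segment swap.

For now, my paragraph will say that typing points to segment 9, but neither mixture nor mutation has been ruled out.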